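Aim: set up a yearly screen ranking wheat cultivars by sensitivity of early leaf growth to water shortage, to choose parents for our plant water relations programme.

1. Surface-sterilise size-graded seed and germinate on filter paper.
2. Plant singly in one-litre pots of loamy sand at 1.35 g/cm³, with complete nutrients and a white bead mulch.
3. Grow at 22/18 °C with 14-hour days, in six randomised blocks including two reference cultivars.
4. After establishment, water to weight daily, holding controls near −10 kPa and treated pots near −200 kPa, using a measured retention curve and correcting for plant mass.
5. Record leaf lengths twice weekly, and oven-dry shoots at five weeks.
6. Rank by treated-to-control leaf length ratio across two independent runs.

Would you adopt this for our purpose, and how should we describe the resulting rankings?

Withholding water changes more than the water supply, because soil also becomes stronger as it dries. Suction pulls grains together, and roots meeting greater resistance can signal leaves to slow their growth even when the shoot is well hydrated. Cultivars may differ in that response. Loamy sand at 1.35 g/cm³ is fairly loose, which limits the concern, but moving from −10 to −200 kPa could still raise resistance appreciably. A cultivar might therefore rank well because it tolerates hard soil, which matters when choosing parents specifically for water relations. Neither the retention curve nor the reference cultivars would separate these causes.

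Other side effects look smaller. The controls should be adequately aerated, since total porosity is roughly 49% and much of it drains by −10 kPa. White beads reflect light and alter soil temperature, but do so in both treatments. Seed sterilisation is also shared, and establishment precedes treatment. Drying slows nutrient diffusion, although complete feeding should soften that effect. The length ratio removes much of the inherent difference in leaf size.

Daily watering wets the upper soil first, and small water losses cause large changes in suction in dry sand. The −200 kPa figure is thus a nominal value derived from average pot water content, with larger plants experiencing wider swings. This limits how precisely the stress can be stated, but remains acceptable for a practical screen of young plants.

Adopt the procedure with one precaution in interpretation: describe the results as rankings of early leaf growth sensitivity to soil drying in this soil and packing, combining reduced water availability with increased mechanical resistance. It is nearly certain that the soil will strengthen, but uncertain how far that will reorder the cultivars. Selected parents are therefore reasonable candidates for maintaining growth in drying soil, while attributing their advantage to water relations alone would risk breeding for a different trait from the one intended.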